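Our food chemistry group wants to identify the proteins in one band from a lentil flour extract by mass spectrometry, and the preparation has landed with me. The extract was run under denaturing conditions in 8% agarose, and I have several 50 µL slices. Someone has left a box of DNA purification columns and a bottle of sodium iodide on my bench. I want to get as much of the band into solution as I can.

If I treat these like DNA slices, much of the protein will probably stay stuck on the column, possibly crosslinked by oxidation during melting. A reducing eluent would come too late. So each slice gets 500 µL of 7.5 M NaI, 200 µL of 3.75 M NaCl and, crucially, 7.5 µL of fresh β-mercaptoethanol before I heat it. After loading and an absolute ethanol rinse, I will elute with 0.1% SDS in 20 mM Tris, pH 8, and remove the detergent before analysis. Evidence is limited, so I will check one slice without thiol alongside.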